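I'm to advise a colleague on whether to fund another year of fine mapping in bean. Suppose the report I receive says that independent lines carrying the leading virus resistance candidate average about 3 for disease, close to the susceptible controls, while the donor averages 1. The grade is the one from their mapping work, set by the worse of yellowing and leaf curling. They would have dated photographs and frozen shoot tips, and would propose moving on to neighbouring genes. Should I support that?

The natural first move is to compare 3 with the donor's 1 and agree that the candidate failed. But I can't tell what that 3 contains. Established curling would earn it even on a fully green plant. Resistance transgenes can suppress yellowing and virus while leaving curling behind, which is reason enough to look in these beans before paying for more mapping.

I'll ask for the photographs to be rescored from 1 to 5 for each symptom, with a Mann–Whitney comparison against infected susceptible controls at each date. I'll also ask for viral load from the frozen tips, reported as control load divided by line load.

If independent lines have less virus and either symptom is reduced, the candidate confers resistance, and the money should go to characterising it. Milder symptoms with the same load would suggest tolerance. If nothing improves, I'll want the splice isoform and protein accumulation checked before the gene is dropped. My recommendation will be to do this reanalysis first and decide on the mapping budget afterwards.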